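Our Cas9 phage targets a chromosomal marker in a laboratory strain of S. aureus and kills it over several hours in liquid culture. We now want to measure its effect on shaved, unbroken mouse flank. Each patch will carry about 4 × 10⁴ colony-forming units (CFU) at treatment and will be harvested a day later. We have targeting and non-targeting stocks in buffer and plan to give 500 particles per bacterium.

A colony disappears from the count only after a cell receives phage DNA, expresses Cas9 and its guide, and has its chromosome cut. Call the time this requires T, and the time the site stays moist W.

If expression needs water, killing requires W ≥ T. Here T is hours, while a small drop of buffer gives a W of roughly 15 minutes. Adding particles does not lengthen W, so even a large dose may show nothing. The vehicle must change.

Each patch needs 500 × 4 × 10⁴ = 2 × 10⁷ particles, or 10 µL at 2 × 10⁹/mL. Mix this into about 40 µL of sterile hydrogel that harms neither phage nor bacteria, spread it over the patch, and leave it wet. Measure W in a pilot.

Because moisture also affects growth, the control needs identical gel. Therefore, killing = mean log₁₀ CFU (non-targeting, gel) − mean log₁₀ CFU (targeting, gel).

The water requirement is inferred, and gel might simply improve contact. Run both phages in buffer too, to check whether the vehicle matters.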